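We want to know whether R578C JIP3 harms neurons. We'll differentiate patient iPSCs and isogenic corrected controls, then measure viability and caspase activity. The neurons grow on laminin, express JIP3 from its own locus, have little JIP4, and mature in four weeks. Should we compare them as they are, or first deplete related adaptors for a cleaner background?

Best answer: Genetic background is the standard objection to patient lines, but your isogenic controls cover it.

Comparing two forms of a protein that has a redundant relative can mislead when the normal form becomes toxic too. That happens when JIP3 is transfected into JIP4-rich HeLa cells, probably because their combined activity is excessive. Your neurons have no added JIP3 and little JIP4, and under those conditions the variant's toxicity shows without knockdown.

Compare them as they are. Grow patient and corrected cells side by side, assay them at the same age, and use independent differentiations as your replicates.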